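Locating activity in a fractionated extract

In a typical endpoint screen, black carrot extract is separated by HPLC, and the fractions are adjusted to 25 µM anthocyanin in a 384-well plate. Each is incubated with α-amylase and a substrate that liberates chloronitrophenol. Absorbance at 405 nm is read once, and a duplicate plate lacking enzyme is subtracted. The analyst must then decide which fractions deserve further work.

Discarding every fraction that matches the control risks discarding inhibitors. Material from black carrot can raise the apparent yield of product enough to offset an inhibition of about a tenth to a quarter. The duplicate plate offers no protection. One possible reason is that substances eluting with the pigments intensify the absorbance of chloronitrophenol, which that plate lacks.

Apparently inactive fractions are therefore retested by single-injection isothermal titration calorimetry. Enzyme is delivered, to about 5 nM, into 1 mM substrate at 37 °C, and power is recorded until the reaction ends. The rate equals the starting substrate concentration multiplied by baseline-corrected power and divided by total heat. Each fraction is examined at 100 µM and at the screening concentration, beside an uninhibited control and a commercial reference inhibitor. Inhibition appears as a slower, longer reaction with little change in total heat.

Where the screening concentration inhibits by calorimetry alone, calorimetry sets the ranking. Evidence from different laboratories is inconsistent, so analysts should make this comparison on their own material.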